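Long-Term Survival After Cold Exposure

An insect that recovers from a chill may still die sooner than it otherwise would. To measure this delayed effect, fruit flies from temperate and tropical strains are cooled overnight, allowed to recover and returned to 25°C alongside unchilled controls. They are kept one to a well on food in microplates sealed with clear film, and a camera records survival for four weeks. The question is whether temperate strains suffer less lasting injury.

Although the camera can run unattended, the plates need regular attention. Rehouse all flies, including controls, at intervals of 2–3 days. A weekly change supplies ample food, but it gives condensate time to gather, and excess water appears to outweigh desiccation as a hazard in these wells. Strains withstand it to different degrees, so housing deaths can be confused with inherited frailty or cold injury. Shorter stays improve survival in the strains that suffer. Substituting 48- or 24-well plates is ineffective and may be harmful at later ages.

Prepare 96-well plates with roughly 170 µL of food in each well, and apply the film after the food has cooled and its surface has dried. Circulate the air and spread the camera lighting evenly, because warm and cool patches could promote condensation.

Support for this practice is limited to males of a handful of strains, and the mechanism is unconfirmed. As a check, plot each day's deaths, divided by the number alive at its start, against time. A sawtooth that resets at each rehousing suggests that the wells are contributing to mortality.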